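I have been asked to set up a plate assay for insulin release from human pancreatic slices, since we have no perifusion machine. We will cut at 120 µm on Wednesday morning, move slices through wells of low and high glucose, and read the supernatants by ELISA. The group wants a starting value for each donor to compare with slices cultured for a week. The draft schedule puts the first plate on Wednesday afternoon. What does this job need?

The first plate has to move to Thursday, after about 24 hours in well-oxygenated culture. Cutting temporarily dulls the response to glucose, probably through stress, and a few hours of washing do not seem to bring it back. That is a property of the tissue, so I should expect it in wells too. Wednesday's value would sell the donor short and make the week-old slices look better preserved than they are.

For the rest, I need 35 mm dishes with a gas-permeable perfluorocarbon base, coated with collagen and fibronectin. Submerged transwells could starve the slice cores of oxygen. Each dish gets up to three slices and 1 mL of medium, at 30 °C in humidified atmospheric oxygen, with changes every 8–12 hours.

I will use BrainPhys at 5.5 mM final glucose with 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials. Pancreas digests itself, so I will add 100 µg/mL soybean trypsin inhibitor and 10 µg/mL each of aprotinin and chymostatin.

On Thursday I will shake the slices for 60–90 minutes at 37 °C in Krebs buffer with 3 mM glucose. In place of a chamber flush, I will try 90 minutes of repeated buffer changes, checking that basal release settles. Then come equally timed incubations in 3 mM glucose, 16.7 mM glucose, 3 mM again and 30 mM KCl.

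My index is stimulated insulin divided by mean basal insulin, compared within each donor. I want clear responses to both stimuli, and I will read the raw amounts too, because leakage inflates the denominator.

Support for the rest is thin and comes from perifusion, and 24 hours may not be the best interval. I will therefore split consecutive slices from our first donor between Wednesday and Thursday plates to see the effect here.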